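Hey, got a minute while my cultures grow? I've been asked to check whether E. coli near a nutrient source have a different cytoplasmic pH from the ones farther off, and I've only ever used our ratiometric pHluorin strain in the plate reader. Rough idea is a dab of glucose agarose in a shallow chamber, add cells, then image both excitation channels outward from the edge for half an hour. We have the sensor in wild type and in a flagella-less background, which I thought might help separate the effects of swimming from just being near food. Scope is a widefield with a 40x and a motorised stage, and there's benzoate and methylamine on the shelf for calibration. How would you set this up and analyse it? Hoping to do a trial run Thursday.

Your layout should work, but I'd start Thursday with the flagella-less strain under a thin agarose pad. Those cells stay at a known distance, whereas swimmers move between exposures and corrupt the ratios. Then compare both strains in liquid chambers, about 100 µm deep, made with double-sided tape.

Wash mid-log cells into carbon-free minimal medium with 50 mM MOPS at pH 7.0, so fermentation acids don't create an external pH gradient, and rest them for 30 minutes. Make the pad and a 10 mM glucose plug from 1.5% agarose in the same medium, and butt them together at time zero. Run a glucose-free plug and a uniform glucose pad as controls. Keep cells sparse and image away from bubbles and open edges, since oxygen also affects pH.

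Excite at about 405 and 470 nm, collecting near 510 nm. Image eight positions out to 3 mm every three minutes, as glucose spreads roughly 1.5 mm in half an hour. Take both channels before moving the stage, and keep the violet exposure low. Finish on a few previously unlit fields to check for light damage.

Calibrate on the microscope with 40 mM each of benzoate and methylamine, buffered from pH 6 to 8.5 in half-unit steps, allowing ten minutes to equilibrate. Do the two extremes first to confirm that your filters give a useful ratio change.

For analysis, subtract background and flat-field each channel, segment on their sum, and divide each cell's total 405 signal by its 470 signal. Convert to pH and plot medians against distance from the gel edge for each time, eventually using three independent cultures as replicates. A real effect should spread outward and be absent from both controls.

In liquid chambers, flagella-less cells may leave an empty band beside the plug, probably because loading leaves a stagnant layer that only swimmers cross quickly. Check for it around the glucose-free plug too, and compare strains only at distances where both are present.

If swimmers blur or shift, use background-subtracted whole-field ratios for both strains, excluding nearly empty regions, which only report background. Compare them at the same height, and remember that a swimmer near the plug may only just have arrived.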